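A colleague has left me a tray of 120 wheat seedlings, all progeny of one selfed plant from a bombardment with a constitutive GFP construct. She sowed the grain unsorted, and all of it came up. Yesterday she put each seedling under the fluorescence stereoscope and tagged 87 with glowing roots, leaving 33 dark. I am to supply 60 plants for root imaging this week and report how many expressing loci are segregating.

Can I take her tags at face value? Counts from bombarded wheat mislead when fluorescence is read in the endosperm and used to predict the seedling, since the embryo may inherit an insert without expressing it. Here she scored the roots of the very plants we will image. Nothing is being inferred from one tissue to another, and the grain was unsorted, so I can use the counts in the ordinary way.

1. I'll calculate the expected bright and dark counts among 120 plants. They are 60 and 60 for 1:1, 90 and 30 for 3:1, and 112.5 and 7.5 for 15:1.
2. For each ratio I'll sum (observed − expected)²/expected over the two classes, rejecting it if the sum exceeds 3.84. For 3:1 this is 9/90 + 9/30 = 0.40. For 1:1 it is 24.3, and for 15:1 it is about 92. Only 3:1 survives.
3. I'll report that the family is consistent with one locus expressing in seedling roots. That does not establish copy number, because several copies can sit together and be inherited as a unit, and silent loci would go uncounted.
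4. I'll take 60 healthy plants from the 87 tagged ones, leaving 27 in reserve. There is no reason to discount that number or to dissect any grain, since each plant has already shown the signal we need.
5. I'll label the other 33 as nonfluorescent. If anyone wants them as transgene-free controls, they will need PCR first, but this week's job doesn't depend on that.
6. If we grow the line on, I'll score the next generation's roots as a matter of routine.

The imaging can go ahead as booked, with the plants she tagged.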